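How much does a good start prove? I read that Pseudomonas lacking the partition gene parB can make normal-looking amounts of the protein from a copy inserted beside the broken one, yet still missegregate its chromosomes. Nobody knows why.

Likewise, human B cells rich in a shortened receptor can answer the cytokine IL-13 with a brisk early signal, but barely induce the surface protein that should follow next day. Both measurements stop short of the function.

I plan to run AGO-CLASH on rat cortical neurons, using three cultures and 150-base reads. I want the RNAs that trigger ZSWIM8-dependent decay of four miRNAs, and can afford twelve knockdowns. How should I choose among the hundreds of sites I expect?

My data will also stop short. Whenever a later step can fail independently, early evidence flatters. A chimera records binding, whereas decay usually needs extensive 3′ pairing too, so counts would probably send me after ordinary targets. Labs disagree about this, and I'm extrapolating from mouse, so I must check.

I'll accept chimeras as evidence of binding only. I'll keep UTR or noncoding sites with a perfect seed match, at most seven consecutive mismatches after it, and six consecutive pairs within the miRNA's last 13 nucleotides. Both paired segments must be conserved. Then I'll rank by predicted binding energy of the 3′ region alone, see whether known triggers rank higher than they do by counts, and test three sites per miRNA, confirming hits by deletion.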